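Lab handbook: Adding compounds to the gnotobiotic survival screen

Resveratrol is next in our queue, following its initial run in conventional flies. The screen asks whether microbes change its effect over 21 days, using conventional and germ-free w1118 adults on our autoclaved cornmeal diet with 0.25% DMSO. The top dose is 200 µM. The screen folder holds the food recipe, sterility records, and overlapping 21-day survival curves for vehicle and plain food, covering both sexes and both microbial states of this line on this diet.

The usual practice is to carry over the established vehicle, which fails when its tolerance is known only from conventional flies. DMSO at 2.5%, for example, can kill germ-free adults and make a compound look harmful. Here, the filed curves already validate our level in the same germ-free line, diet and duration. Proceed with the standard recipe, without a new pilot or further dilution.

1. Prepare an 80 mM resveratrol stock in DMSO. Dissolve it completely before sterilizing, because the filter would remove undissolved compound.
2. Make the lower stocks in DMSO and add 250 µL of each per 100 mL of food, so that only the resveratrol dose varies.
3. Set up both microbial groups together, with their routine vehicle and plain-food vials, so that each has a baseline from the same batch.
4. Record deaths by sex for 21 days, because males and females can respond differently.
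5. Calculate each group's response relative to its vehicle, then compare responses. This separates the compound's effect from baseline differences in survival.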